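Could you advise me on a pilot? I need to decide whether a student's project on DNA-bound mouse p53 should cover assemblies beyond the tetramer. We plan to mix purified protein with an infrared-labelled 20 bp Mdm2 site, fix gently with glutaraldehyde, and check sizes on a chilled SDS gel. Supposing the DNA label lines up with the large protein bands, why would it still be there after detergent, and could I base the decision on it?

Yes, you could. Gently fixed p53 carries short duplexes through cold SDS gels, although glutaraldehyde reacts poorly with such DNA. The reason remains open: fixation might link or enclose the duplex, or leave enough folded protein to bind it reversibly.

Use about 0.025% glutaraldehyde for 20 minutes at 25°C, skip heating, standardise time in SDS, and run at 4°C. Image the label before staining the protein. Higher bands also arise without DNA, so go by the label. If it coincides with double or triple tetramers, include them in the project.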